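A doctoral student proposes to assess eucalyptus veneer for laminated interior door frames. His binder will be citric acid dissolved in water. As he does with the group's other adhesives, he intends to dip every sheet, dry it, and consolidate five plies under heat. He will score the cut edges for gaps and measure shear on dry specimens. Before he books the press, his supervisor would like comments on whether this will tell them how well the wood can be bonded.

Spray one face per joint as the starting method, and compare it with two-face coating before committing the stock. Dipping puts acid on both sides of every joint. In poplar with this binder alone, two equally treated faces delaminate severely, whereas treated wood bonds well to untreated wood. The failure is supported only by a brief observation, and whether it extends to eucalyptus is not established. Still, with dipped panels alone, he could not tell an unsuitable wood from an unsuitable coating.

He should proceed as follows, treating these settings for 2–3 mm poplar as a starting point.

1. Prepare 50% aqueous citric acid, and divide matched veneers into three groups.
2. For the first group, spray about 134 g/m² on one face of four sheets per panel. Mark those faces and keep the fifth sheet bare.
3. For the second, put that dose on both faces of each joint. For the third, put 67 g/m² on each. Nobody knows whether placement or total acid causes the poplar failure, so the split dose is there to separate them and cannot be assumed safe.
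4. Dry everything at 60 °C for 6 hours.
5. Stack with parallel grain. In the first group, point all marks upward and place the bare sheet on top.
6. Press every panel at 180 °C, holding 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and 0.5 MPa for 2.5 minutes.
7. Compare delamination and dry glue-line shear, using 1 N/mm² as the minimum. If a one-face panel separates, check for a reversed sheet first.

If only the full double coat fails, that points to quantity. If both two-face groups fail while the single coat holds, that points to placement. Unless his panels show that two coated faces bond equally well, he should drop dipping and assess eucalyptus with one treated face per joint.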